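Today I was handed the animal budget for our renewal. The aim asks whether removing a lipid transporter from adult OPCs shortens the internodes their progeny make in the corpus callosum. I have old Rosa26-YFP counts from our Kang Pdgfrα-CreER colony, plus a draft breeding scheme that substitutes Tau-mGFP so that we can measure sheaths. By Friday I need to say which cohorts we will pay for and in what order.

Every cost depends on getting cells I can trace, and my YFP counts only vouch for the old pairing. Kang with Tau-mGFP can light up much of the CNS, burying the new oligodendrocytes. Could I save the scheme with less tamoxifen or an earlier harvest? Probably not, since the problem can appear with one dose and by day 7.

So my first expense is importing Rivers Pdgfrα-CreERT2, with its identity verified. The evidence behind this choice is slim, which makes a pilot my second expense. I need GFP and PDGFRα staining at days 7 and 30, with vehicle and Cre-negative controls, showing resolvable cells.

Only then will I fund tracing cohorts. Some OPCs will be green, and I must see matching labeled fractions across genotypes before comparing internodes. I also need an independent deletion assay, because Rivers reaches only about half of OPCs.

That dilution could produce a false negative, so I will keep a Kang cohort without Tau-mGFP. It gets 0.2 mg/mL EdU water from day 7 for about 24 days. Its EdU-positive, CC1-positive counts will check oligodendrocyte production, though not sheath length.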